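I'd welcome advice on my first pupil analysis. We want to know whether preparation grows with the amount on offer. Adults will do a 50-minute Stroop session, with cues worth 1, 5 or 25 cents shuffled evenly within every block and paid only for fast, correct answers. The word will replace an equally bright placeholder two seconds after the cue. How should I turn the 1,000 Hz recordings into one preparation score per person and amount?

Most people would worry about fatigue over 50 minutes, but shuffling within blocks spreads that across all three amounts. What should shape your score is that participants can time their work, while you watch through something that is slow to follow. If the work is left until it's needed, a slow follower has only started to respond when the moment arrives. Its position then says little, although its speed may say a good deal.

That is probably what happens to the pupil before a predictable word. Were you to take the customary mean size against a pre-cue baseline, your three amounts might look alike even if people tried harder for each increase.

Score the steepness of dilation instead. After cleaning out blinks, average everything together, ignoring amount, and see where the last upward ramp starts. About 700 ms before the word is a reasonable expectation, though the evidence for that figure is limited. Lock that start, and end 300 ms after the word, when the trace still mainly reflects preparation.

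Next, for each person's average at each amount, calculate slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², where p is pupil size and t is time in seconds. Plot the fits to make sure that a line describes them reasonably. Report size alongside, but answer your question by testing whether the slopes increase from 1 to 5 to 25 cents.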